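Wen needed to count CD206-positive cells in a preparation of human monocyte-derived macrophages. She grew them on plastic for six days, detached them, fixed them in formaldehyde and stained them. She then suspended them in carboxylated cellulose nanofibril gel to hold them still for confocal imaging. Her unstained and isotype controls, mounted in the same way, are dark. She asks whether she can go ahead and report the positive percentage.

These cells were fixed and stained before they touched the gel. Fibril chemistry matters when living monocytes spend days in cellulose and depend on it to induce CD206, in which case carboxylated gel can yield about half as many positive cells as phosphorylated gel. Fixed cells cannot change their expression, so Wen's gel is only a mounting support and there is no reason to replace it. She should set the threshold from her negative controls, count randomly chosen fields with constant settings, and report the percentage as planned.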